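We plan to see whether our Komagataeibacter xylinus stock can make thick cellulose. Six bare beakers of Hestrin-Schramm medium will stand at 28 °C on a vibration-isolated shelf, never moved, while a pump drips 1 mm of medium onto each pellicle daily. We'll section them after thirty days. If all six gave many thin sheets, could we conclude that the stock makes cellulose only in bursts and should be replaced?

Most people would blame jostling, but your beakers stay put on an isolated shelf. What concerns me is that the liquid rises while the product is free to sink. Wherever new material forms at an interface, separating the old material from that interface starts a new piece. Perfectly steady production can then leave a record that looks intermittent.

In your beakers, the pellicle gains weight, the day's medium covers it, and the bacteria build another at the fresh surface. Even 1 mm daily does this, about every two or three days. Six matching stacks would therefore be no evidence of bursts, since all six beakers share the arrangement that causes stacking. You could discard a good stock and get the same result from its replacement.

To judge the stock, anchor the first pellicle in three of the beakers. Mount woven stainless steel mesh rigidly and level, exactly at the starting meniscus. The cellulose has to grow into the openings, and about 1 mm is the size known to hold and still peel well. Around 0.2 mm gives no attachment, and 2 mm keeps more of your harvest. Once pellicles form, feed all six identically. If liquid gaps appear in an anchored beaker, check attachment first, then reduce the feed if medium keeps pooling. A sound stock should give one cohesive slab on each mesh.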